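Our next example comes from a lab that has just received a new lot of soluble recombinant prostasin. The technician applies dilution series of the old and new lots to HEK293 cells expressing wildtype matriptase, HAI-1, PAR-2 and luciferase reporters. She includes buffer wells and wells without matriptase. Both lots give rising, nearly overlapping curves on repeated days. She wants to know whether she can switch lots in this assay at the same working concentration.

You may remember that soluble prostasin can mislead us. That happens when matriptase has been locked in its zymogen form by an activation-site mutation. Such a mutant can look dead with added protein and yet signal well when membrane-anchored prostasin is coexpressed.

Now look at which matriptase is in her cells. It is wildtype, which responds to soluble prostasin, and she is drawing no conclusion about whether cleavage is required. Adding the protein is the right experiment, and it gives her the control of dose that a lot comparison needs.

So she proceeds in the ordinary way. She calculates firefly over Renilla for each well and divides by the no-matriptase value for the same lot and dose. She checks the buffer wells, fits both curves, and compares their half-maximal concentrations and plateaus. If the differences lie within the lab's acceptance limits, she records the new lot number and keeps her working concentration. Transfecting a prostasin plasmid would only obscure the activity of the material she is trying to test.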